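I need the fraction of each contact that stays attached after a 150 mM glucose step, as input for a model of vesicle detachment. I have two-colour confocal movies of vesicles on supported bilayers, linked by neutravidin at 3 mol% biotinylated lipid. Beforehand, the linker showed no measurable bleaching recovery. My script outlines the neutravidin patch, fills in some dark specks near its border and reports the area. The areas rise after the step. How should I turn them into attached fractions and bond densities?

Most people would take the filled outline as the attached area, reasoning that immobile linkers cannot leave real gaps. That would overestimate attachment and underestimate bond density, because your specks are probably blisters. Bonds stretched by a blister feel a far stronger drive than the thermal motion that bleaching probes, so they can move away intact. In a crowded patch, this leaves small dark holes near the border.

First, turn off hole filling. Overlay the channels in the earliest frames, and count each new speck that matches a lipid dome as detached membrane.

Next, subtract those holes from the outline to obtain the adhered area. Divide this by the outline area for the attached fraction. The outline grows mostly by the blister area, so its growth need not mean extra adhesion.

Then total the background-subtracted linker signal over the adhered area, correcting for photobleaching with an unshocked patch. Do this for each vesicle, because support for bond conservation is still modest. If the total holds, density equals initial density times initial area divided by adhered area. If it falls, allow for breakage.

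Fit only early frames, before blisters bud.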